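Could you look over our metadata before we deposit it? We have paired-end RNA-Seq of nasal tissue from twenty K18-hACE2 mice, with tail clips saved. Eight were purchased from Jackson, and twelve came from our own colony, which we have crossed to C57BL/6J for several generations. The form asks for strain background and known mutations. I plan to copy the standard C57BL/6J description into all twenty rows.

Please establish each mouse's Nnt genotype before filling in those rows. The standard description implies an Nnt deletion, yet K18-hACE2 has SJL/J ancestry and can carry the intact gene. Neither purchase from Jackson nor your backcrossing guarantees its loss.

1. Obtain exons 2 and 9 from a full-length Nnt transcript, verifying that your exon 9 falls within the deletion.
2. Run BBDuk on each animal's raw reads, requiring exact 31-base matches and counting each matching pair once. Gene totals will mislead you, since the deleted allele also makes RNA.
3. Enter "intact allele present" when both exons are well supported, "homozygous deletion" when exon 2 is plentiful and exon 9 absent, and "unknown" when both are scarce.
4. Accept an absence only when half the exon 2 count, multiplied by the exon 9 to exon 2 ratio of comparable carriers, is well above five.
5. Resolve doubtful calls and zygosity by tail PCR for both alleles.

Give supplier, breeding history and Nnt status separate columns. Carriers cannot be called pure C57BL/6J, and finding the deletion does not prove the others are.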